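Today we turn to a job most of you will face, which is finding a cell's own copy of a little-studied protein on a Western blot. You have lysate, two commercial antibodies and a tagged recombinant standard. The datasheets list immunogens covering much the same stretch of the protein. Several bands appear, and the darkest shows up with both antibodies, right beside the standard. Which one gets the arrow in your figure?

An experienced blotter would stop at those datasheets. Overlapping immunogens can produce the same cross-reaction, so your two antibodies count as one witness. Darkness adds little, because an abundant bystander can outshine a scarce target. And a tag can hold a protein back more than its mass suggests, so the standard may point too high. All three clues can favour the wrong band while your protein sits faintly underneath.

So put three questions to every candidate. First, does an antibody against an unrelated region see it? Second, when you run tagged, untagged and empty-vector transfections together and probe for the protein itself, does it travel with the untagged product? Third, and most important, does it weaken with each antibody that detects it when you remove the target? Load parental and knockout or knockdown lysates equally, and confirm the depletion yourself.

Three yeses earn the arrow. A band that survives effective depletion is probably nonspecific. Remember that being faint and low proves nothing either, so that band takes the same examination.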